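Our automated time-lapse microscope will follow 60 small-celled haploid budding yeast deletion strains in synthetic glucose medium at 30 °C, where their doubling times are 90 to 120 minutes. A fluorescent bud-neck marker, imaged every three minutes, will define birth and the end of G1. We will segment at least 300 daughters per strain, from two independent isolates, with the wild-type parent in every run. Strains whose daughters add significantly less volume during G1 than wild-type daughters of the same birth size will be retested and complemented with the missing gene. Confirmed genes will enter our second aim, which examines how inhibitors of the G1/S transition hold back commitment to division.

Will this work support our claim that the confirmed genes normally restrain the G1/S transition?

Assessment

Small cells can arise simply because they are born small, and small daughters normally spend longer in G1. Comparing daughters at the same birth size deals with that, provided the distributions overlap, which is likely for most strains with 300 cells each. Secondary mutations also worry me little, since independent isolates and complementation tie the phenotype to the deleted gene.

The neck marker appears somewhat after commitment, so the measured interval includes a stretch beyond Start. That limits how precisely I can place a gene's action, but it is a reasonable boundary for a claim about G1/S. Three-minute sampling adds timing error that largely averages out over hundreds of daughters.

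Those movies are then reduced to volume added, which depends on both how long G1 lasts and how fast the cell grows. The doubling times matter here. Suppose two daughters are born equally large and both spend 40 minutes in G1. With roughly exponential growth, one doubling every 90 minutes adds 36% of its birth volume, while one doubling every 120 minutes adds 26%. The slower cell adds about 28% less without leaving G1 any earlier. Even with a 50-minute G1, it adds only 33%, so a delayed transition could score as a hit.

Would size control erase that difference by making the slower cell wait? Only if cells enforced a fixed size threshold, whereas yeast size control is partial and budding size tends to fall with growth rate. A ribosomal or metabolic deletion could therefore qualify. It would also pass retesting and complementation, because restoring the gene restores growth.

I am fairly confident that the volume criterion alone will not support the claim, because it risks sending growth genes into the second aim as inhibitors. Keep the experiment, but use the same movies to require a shorter G1 than wild type at matched birth size, with that timing restored by complementation. Strains that only add less volume should remain unassigned.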